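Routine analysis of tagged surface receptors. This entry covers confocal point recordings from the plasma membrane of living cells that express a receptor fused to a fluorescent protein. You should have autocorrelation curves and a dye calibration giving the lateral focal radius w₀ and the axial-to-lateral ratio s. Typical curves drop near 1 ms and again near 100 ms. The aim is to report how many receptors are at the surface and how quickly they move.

1. Include two diffusing populations. The earlier drop resembles blinking, but the focus also samples receptor on membranes inside the cell. Ignoring that pool overstates dark and surface molecules alike. Use

   G(τ) = (1/N)[1 − T + T·exp(−τ/τT)][(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)√(1 + τ/(s²τfast)))] + G∞,

   where N is apparent particle number, T is dark fraction, f is fast amplitude fraction, and G∞ is offset.
2. Fix s and initialize τT at 5–10 µs. Keep τT far below τfast so that the exponential cannot absorb diffusion.
3. Before batch fitting, record a few cells at twice the pinhole diameter. This is the deciding check, because crossing a bigger volume takes longer, while blinking barely changes. If τfast stays put, model it as photophysics.
4. Compare weighted residuals against a fit with an exponential replacing the 3D term, since adjusted R² can prefer the wrong model.
5. Report D = w₀²/(4τD) for each diffusion time. Treat (1 − f)N as the surface number only if both populations are equally bright, because brightness weights the amplitudes.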